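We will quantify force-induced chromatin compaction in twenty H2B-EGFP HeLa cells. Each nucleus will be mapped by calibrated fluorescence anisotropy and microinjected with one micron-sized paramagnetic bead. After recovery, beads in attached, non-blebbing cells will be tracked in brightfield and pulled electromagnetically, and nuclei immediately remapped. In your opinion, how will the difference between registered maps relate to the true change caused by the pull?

H2B-EGFP anisotropy reports chromatin packing through the fluorophore's rotational freedom and energy transfer between neighbouring tags, so a difference map records everything that altered packing between the two measurements. Here, the first map precedes microinjection. The interval therefore includes nuclear puncture, added fluid, chromatin displacement by the bead and drift during recovery, as well as the pull. These effects could rival the force response, especially beside the bead, and healthy-looking cells need not have regained their original packing.

The difference will thus combine injection and force effects, which registration cannot separate. Take the baseline after recovery, immediately before pulling, and include bead-injected cells imaged with the magnet off.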